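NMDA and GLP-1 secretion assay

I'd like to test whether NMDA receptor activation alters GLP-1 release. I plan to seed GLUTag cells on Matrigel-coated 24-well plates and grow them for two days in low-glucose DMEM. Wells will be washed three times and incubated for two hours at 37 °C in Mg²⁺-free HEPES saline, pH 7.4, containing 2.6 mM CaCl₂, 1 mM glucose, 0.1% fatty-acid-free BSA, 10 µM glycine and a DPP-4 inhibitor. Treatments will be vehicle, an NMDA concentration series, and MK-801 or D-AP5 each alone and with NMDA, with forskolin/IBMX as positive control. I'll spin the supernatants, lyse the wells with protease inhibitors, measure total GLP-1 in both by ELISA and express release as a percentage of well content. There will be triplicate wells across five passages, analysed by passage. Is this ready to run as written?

An informative test requires receptors that can open and cells with room to change their secretion. Omitting magnesium removes the voltage-dependent channel block, glycine supplies the co-agonist, and 2.6 mM calcium supports influx and exocytosis. Low glucose should keep basal release modest, while forskolin/IBMX shows whether the cells can respond. Three washes should remove most amino acids carried over from the medium.

Glycine deserves a closer look because GLUTag cells have ionotropic glycine receptors, and chloride efflux through them can depolarise the cells and release GLP-1. Substantial activation, however, generally needs concentrations from roughly many tens to hundreds of micromolar. At 10 µM, glycine should largely occupy the higher-affinity NMDA receptor site while contributing little through that route. It is also present in every well, including vehicle, so there is no good reason to replace it or add strychnine.

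Glutamate released by the cells could activate receptors in magnesium-free buffer and raise the baseline, but the antagonist-only wells would reveal this. MK-801 can affect other channels, including nicotinic receptors, so agreement with the mechanistically different D-AP5 provides a useful test of specificity. Excitotoxic leakage could imitate secretion, although it is a remote concern over two hours in a tumour-derived endocrine line unlikely to carry neuronal levels of these receptors. Gross injury would also tend to show as detachment or poor peptide recovery.

The measurement suits the question. Spinning removes detached cells, BSA limits adsorption, and the inhibitors protect the peptide, while a total GLP-1 assay tolerates DPP-4 cleavage anyway. Normalising to well content corrects for differences in cell number and stores, and analysis by passage uses the appropriate experimental unit.

The assay is ready to run as written. None of these risks is large enough to justify a change, and there is good reason to expect an interpretable answer about whether NMDA receptor activation alters GLP-1 release from GLUTag cells under these conditions.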